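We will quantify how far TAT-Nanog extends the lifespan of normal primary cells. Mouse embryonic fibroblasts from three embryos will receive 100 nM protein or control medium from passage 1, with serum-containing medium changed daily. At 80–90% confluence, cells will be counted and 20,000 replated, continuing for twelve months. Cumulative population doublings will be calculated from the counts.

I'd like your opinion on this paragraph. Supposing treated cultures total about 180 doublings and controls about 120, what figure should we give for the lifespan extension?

The arithmetic gives 60 extra doublings, or 50%, but it matters what those totals measure. Cumulative doublings became a measure of lifespan in human fibroblasts, which reach a stable arrest and almost never immortalise spontaneously. The method relies on the culture having an endpoint, and on the cells at the end still being the normal cells you started with.

Mouse embryonic fibroblasts don't reliably offer either property. In atmospheric oxygen they usually slow after roughly 10–20 doublings, largely from culture stress. With continued passaging, variants commonly take over, often having lost p53 or p19ARF function and become aneuploid. This is essentially how 3T3 lines are made. Low oxygen can postpone or avoid the arrest, but that would not give you a finite control lifespan either.

Could escape be too rare to affect your answer? Your own control figure argues against that, because 120 doublings is many times the expected lifespan. The controls would almost certainly have immortalised, and the treated cultures may well have done so too. Both totals would then be set by your stopping at twelve months. The extra 60 doublings could reflect faster growth, earlier escape or a fitter clone taking over. Nanog might contribute to any of these, but the totals cannot tell you which.

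I wouldn't give a lifespan extension figure. You could report that treated cultures accumulated about 180 doublings against 120 in twelve months, with no terminal arrest in the controls. Plot each embryo's curve to look for a plateau followed by regrowth, and check karyotype and p53/p19ARF status. To measure lifespan, I would rewrite the paragraph around primary human fibroblasts followed to a defined arrest, with karyotyping and Nanog withdrawal for any cultures that keep growing. If you keep the mouse cells, make the endpoint the timing of the first growth plateau.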